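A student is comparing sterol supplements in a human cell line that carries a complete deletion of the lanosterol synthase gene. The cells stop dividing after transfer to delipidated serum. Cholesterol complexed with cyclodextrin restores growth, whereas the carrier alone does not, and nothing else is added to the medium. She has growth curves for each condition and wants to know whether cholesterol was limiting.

Start by asking whether the supplement could have removed the block. Here it could not, because no supplement restores a deleted gene.

The interpretation follows from a simple balance:

Change in cellular cholesterol = synthesis + uptake − losses.

An add-back isolates the effect of supply when it raises uptake while the block stays in place. That condition can fail when 25-hydroxycholesterol is the inhibitor. Soluble cholesterol can then restore SREBP-2 target expression, so synthesis and its intermediates may return too. Those experiments require transcript measurements in the rescued cells.

These cultures received no oxysterol, and without lanosterol synthase the synthesis term is zero whatever SREBP-2 does. The balance reduces to uptake minus losses. Delipidation cuts uptake, the supplement restores it, and the carrier control shows that cyclodextrin alone does not explain the recovery.

She can therefore analyse the curves as usual. Calculate growth rate as ln(final count/initial count) divided by elapsed time, compare supplement with carrier across independent cultures, and conclude that cholesterol supply limited growth in this medium.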